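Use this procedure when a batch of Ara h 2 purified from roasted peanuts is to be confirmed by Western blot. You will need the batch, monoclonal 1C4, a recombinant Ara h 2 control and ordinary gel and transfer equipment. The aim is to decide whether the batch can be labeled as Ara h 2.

1. Add 4× SDS sample buffer containing 300 mM dithiothreitol (DTT) to a final 1×. Without reduction, 1C4 misses this natural protein.
2. Heat at 95 °C for 10 minutes to denature the sample before loading. Heat cannot replace DTT.
3. Run, transfer and probe, treating the recombinant as a reagent check only. It appears even without DTT, so it can conceal a false negative.
4. Look near 16–18 kDa, where the natural isoforms run. If a blank lane was prepared without DTT, rerun that batch reduced.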